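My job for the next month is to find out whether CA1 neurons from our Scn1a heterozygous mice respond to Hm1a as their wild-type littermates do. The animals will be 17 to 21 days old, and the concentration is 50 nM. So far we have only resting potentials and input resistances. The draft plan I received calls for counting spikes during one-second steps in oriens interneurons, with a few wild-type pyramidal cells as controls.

Two things in this plan need changing. Step counts may stay level despite a real drug effect, probably because injection bypasses dendritic boosting of synaptic potentials. Also, wild-type pyramidal cells should themselves fire more reliably to single shocks in Hm1a, even with inhibition working. They belong among the experimental groups.

What matters most is starting each cell halfway between synaptic failure and success, then leaving the stimulator alone.

1. I'll use angled parasagittal slices to retain connections, omit synaptic blockers, and keep cells around −60 mV in whole-cell current clamp using 50 pA or less.
2. I'll stimulate the Schaffer collaterals. These reach oriens cells via pyramidal cells, so I'll use the alveus when I want direct interneuron drive.
3. I'll tune each baseline to four to six spikes per ten stimuli at 1 Hz.
4. I'll wash in peptide and measure the probability change at the untouched setting. For interneurons, I anticipate a gain of roughly 0.3.
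5. I'll then recover 50% firing and calculate final intensity over starting intensity. Wild-type pyramidal cells should need about half as much.
6. Using those matched sweeps, I'll measure threshold at 10 mV/ms, expecting it to fall around 3 mV in alveus-driven interneurons.
7. I'll cross-check threshold in both conditions using 10 ms rheobase pulses, remembering that they can hide genotype differences.

I need interleaved vehicle recordings of equal duration because drift is poorly characterized. Fiber volley and field EPSP slope will flag changing input.

With n independent trials at each probability, p1 and p2, the difference has standard error sqrt[(p1(1−p1) + p2(1−p2))/n]. At ten trials that is around 0.22, so my conclusions will concern groups. An untested option for single cells is fifty trials, demanding a change larger than two standard errors and outside the vehicle range.

Mutant interneurons may respond normally while mutant pyramidal cells show no increase. Neither outcome would tell me how much NaV1.1 they have, especially as other sodium channels or upstream cells may contribute.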